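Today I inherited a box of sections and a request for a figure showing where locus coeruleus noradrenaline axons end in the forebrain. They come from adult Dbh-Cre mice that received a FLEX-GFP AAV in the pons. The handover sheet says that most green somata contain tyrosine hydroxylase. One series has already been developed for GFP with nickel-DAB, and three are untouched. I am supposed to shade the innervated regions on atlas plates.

My first impulse is to shade wherever I see fibers. But FLEX vectors can express without Cre, and the virus will have reached neurons outside this small nucleus. A few could supply an entire sparse field while barely changing the soma count.

I therefore need to identify the axons where they end. I will pick winding, varicose fields from the DAB series, then stain adjacent sections for GFP and dopamine beta-hydroxylase (DBH). Tyrosine hydroxylase would also label dopamine axons, so it will not do.

Every field gets a confocal stack at 63×/1.4 and one Airy unit. I will shade it only if DBH stays with the GFP fibers over consecutive planes, since a single overlap could be a crossing. GFP-only fibers go down as unconfirmed, with neighboring DBH axons at that depth serving as my staining check.

I have no dependable leak rate for this system. I will calculate double-labeled length over total GFP length by region and animal, and ask for injected Cre-negative mice to inspect the same places.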